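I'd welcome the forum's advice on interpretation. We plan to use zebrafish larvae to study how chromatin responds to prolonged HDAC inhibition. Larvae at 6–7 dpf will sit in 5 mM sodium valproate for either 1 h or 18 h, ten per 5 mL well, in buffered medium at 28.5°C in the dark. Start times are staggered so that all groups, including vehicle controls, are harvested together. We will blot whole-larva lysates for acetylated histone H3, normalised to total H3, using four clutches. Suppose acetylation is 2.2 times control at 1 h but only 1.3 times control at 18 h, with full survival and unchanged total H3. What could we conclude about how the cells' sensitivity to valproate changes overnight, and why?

The excess acetylation falls from 120 percent above control to 30 percent. To read that as lost sensitivity, we would need to know that the cells faced the same amount of drug at both times.

Begin in the well, which holds 25 micromoles of valproate. Ten larvae amount to only a few microlitres of tissue, so they are unlikely to exhaust it. Valproate is chemically stable, and buffering limits pH shifts that would change its uptake. The bath probably stays much the same.

Inside the larva, that assurance ends. By six days, the liver and kidney are working, and valproate can be conjugated, oxidised and excreted. If clearance or outward transport increases overnight, tissue levels could fall despite a constant bath. Equally sensitive cells would then show a smaller response.

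Some valproate can also become valproyl-CoA, tying up coenzyme A and hindering fat oxidation. In larvae with little yolk left, that could reduce the acetyl-CoA needed to acetylate histones. The signal could therefore fade even while the deacetylases remained just as inhibited.

Finally, the histones reach the blot. Harvesting together controls for age and time of day, while full survival and unchanged total H3 argue against gross tissue loss or a misleading denominator. Four clutches guard against one odd family. I would accept the decline as real, but the band records only the balance between adding and removing acetyl groups. Cellular compensation could shift that balance, and so could either metabolic effect.

I would conclude that whole-larva H3 hyperacetylation is weaker after 18 hours, and that any change in cellular sensitivity remains undetermined. The one check I would add is to measure unmetabolised valproate in quickly rinsed sibling larvae at both times. A substantial fall would point towards reduced exposure, while steady levels would support a diminished tissue response without proving the enzymes less sensitive. I am very sure the blot alone cannot settle this.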